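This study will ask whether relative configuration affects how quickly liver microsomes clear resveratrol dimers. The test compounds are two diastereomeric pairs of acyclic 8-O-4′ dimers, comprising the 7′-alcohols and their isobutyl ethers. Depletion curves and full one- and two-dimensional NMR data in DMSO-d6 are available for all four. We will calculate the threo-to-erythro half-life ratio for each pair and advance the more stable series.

Swapped labels would invert a ratio, so configurations will be fixed first. We will disregard J(7′,8′) and ROE, because in DMSO neither distinguishes these isomers, even as ethers. After locating C-7′ and C-8′ by HSQC and HMBC, we will compare identically recorded spectra within each pair. The member with both carbons about 0.5–1 ppm higher will be designated threo. The alcohols will be checked in acetone-d6, expecting about 7.0 Hz for threo and 5.8 Hz for erythro. That check is unvalidated for ethers. Any disagreement will make our choice of series provisional.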